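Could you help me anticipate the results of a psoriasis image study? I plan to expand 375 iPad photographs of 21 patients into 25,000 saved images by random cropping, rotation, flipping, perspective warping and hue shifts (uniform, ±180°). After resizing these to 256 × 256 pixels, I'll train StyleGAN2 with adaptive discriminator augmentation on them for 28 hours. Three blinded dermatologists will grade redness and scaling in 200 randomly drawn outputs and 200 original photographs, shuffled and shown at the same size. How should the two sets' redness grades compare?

The comparison depends on what the generator is taught to imitate. It will see your 25,000 saved images, whereas the dermatologists will compare its outputs with the untouched photographs. Those two sources differ in colour, because a uniform shift of ±180° covers the whole hue circle. A red plaque is as likely to be saved as green, blue or purple as it is to stay red. Only about one image in six will lie within 30° of its original hue, and even that much rotation visibly alters skin.

You might expect the shifts to cancel because they are symmetric, but a GAN learns the distribution of images, so it will reproduce the spread of colours. Adaptive discriminator augmentation will not rescue this. Its transformations are applied to both real and generated images, with a probability below one, which lets the generator recover the underlying training distribution. Your hue shifts are already part of that distribution, and nothing tells the network which colours were original.

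Cropping and resizing could also change the grades by omitting plaques or blurring scale, but their effect on redness should be small beside the hue rotation. Graders might partly compensate by reading plaque contrast as erythema, although that would no longer be the same measurement.

Expect the synthetic set to receive substantially lower redness grades, or many ungradable ratings, with most outputs showing unnatural skin colours and roughly a sixth or fewer looking near normal. The colours will also reveal which images are synthetic. Scaling should survive better, since whiteness and texture are largely preserved. Before training, rebuild the saved set without hue shifts, or with only a few degrees of jitter, and leave colour augmentation to the adaptive pipeline. Reduce the original photographs to 256 × 256 pixels for grading too.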